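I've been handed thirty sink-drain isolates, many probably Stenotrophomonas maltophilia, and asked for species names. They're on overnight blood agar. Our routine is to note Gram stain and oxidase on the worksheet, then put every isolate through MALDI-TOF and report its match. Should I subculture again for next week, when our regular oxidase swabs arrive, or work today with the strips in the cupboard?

Changing brands without an overlap gives me pause, since materials that meet the same specification can bring different activities with them. Plasmid DNA that passes an endotoxin test can still slow mouse tumours, probably through a contaminant left by the purification kit. And S. maltophilia can read oxidase positive with one product but negative with another, which is enough to make MicroScan name a different non-fermenter.

For that to happen, though, the reading has to enter the calculation. MicroScan builds it into the biotype code. MALDI-TOF matches a protein spectrum against a library and never asks for oxidase. Nor does the reading decide which isolates go forward, because they all do. Whatever colour the strips turn, I'll get the same names.

Waiting would buy nothing. I'll use the strips with their ordinary controls, spot the target today while the cultures are fresh, and report at our normal score threshold.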